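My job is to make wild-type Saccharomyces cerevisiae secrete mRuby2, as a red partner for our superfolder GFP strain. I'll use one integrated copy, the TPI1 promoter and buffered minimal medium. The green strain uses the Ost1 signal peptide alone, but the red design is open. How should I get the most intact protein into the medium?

I am about to carry a design from one cargo to another because they serve similar purposes. Yet the value of any helper depends on where its cargo stalls or gets lost, and being fluorescent doesn't tell me that.

Why does the green design work? The α-factor pro region mostly rescues GFP's posttranslational entry into the endoplasmic reticulum, so cotranslational Ost1 makes it dispensable. An Ost1–pro hybrid leaves that compartment faster and suits GFP in Pichia, but in our yeast it can yield less, with heavier loss to the vacuole through Vps10. For mRuby2, though, the hybrid appears to be better. That evidence is indirect and the cause untested, but copying the green strain might sacrifice red signal.

With other labs' results mixed as well, I need a ranking for this protein. I'll put Ost1 alone, the hybrid and the complete α-factor leader on mRuby2 and integrate each at the same locus. I'll immunoblot medium and cells from matched cultures, and send any oversized product for mass spectrometry to look for uncut leader. Yield and clean processing together will decide my choice.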